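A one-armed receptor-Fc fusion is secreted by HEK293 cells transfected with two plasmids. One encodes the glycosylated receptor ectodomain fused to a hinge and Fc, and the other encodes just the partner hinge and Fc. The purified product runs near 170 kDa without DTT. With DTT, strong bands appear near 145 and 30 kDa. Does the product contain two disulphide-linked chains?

Start from what the cells make. Two coding sequences yield two polypeptides, with masses L and S, and the hinge cysteines can join them. SDS leaves those bonds intact, so the assembled molecule travels as one species of mass L + S. DTT breaks the bonds, giving L and S separately. Assembly therefore predicts one unreduced band that resolves into two smaller ones.

Reasoning backwards from a shift becomes unsafe when a single precursor may or may not have been cut. Secreted, truncated α2δ-1, for instance, can run about 20 kDa lower after reduction while mostly uncleaved, so its C-terminus and intact mass need checking. Here the chains come from separate plasmids, and there is no shared precursor to mistake for a pair.

Read the gel in the normal way. Assign 145 kDa to the fusion chain and 30 kDa to its partner, then compare their sum, 175 kDa, with the unreduced 170 kDa. That is reasonable agreement for apparent glycoprotein sizes. Report the expected disulphide-linked heterodimer.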